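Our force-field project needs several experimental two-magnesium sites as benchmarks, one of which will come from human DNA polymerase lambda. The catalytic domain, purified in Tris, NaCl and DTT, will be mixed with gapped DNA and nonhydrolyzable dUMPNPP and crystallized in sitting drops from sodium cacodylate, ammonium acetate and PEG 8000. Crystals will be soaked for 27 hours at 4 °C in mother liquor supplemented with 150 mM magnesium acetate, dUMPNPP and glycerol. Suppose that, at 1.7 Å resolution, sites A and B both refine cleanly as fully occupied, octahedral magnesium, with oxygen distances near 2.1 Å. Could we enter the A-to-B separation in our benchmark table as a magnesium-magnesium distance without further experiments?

The experiment yields two electron-density peaks and their surroundings, and the table would assert that both are magnesium. The serious rival is sodium, which is supplied by the cacodylate and the protein buffer and can occupy the catalytic A site of this polymerase family. Sodium and magnesium ions each have ten electrons, so full occupancy and clean difference density cannot distinguish them.

Their coordination does distinguish them. Sodium prefers oxygen distances near 2.4 Å, often with irregular geometry, whereas magnesium forms a tight octahedron near 2.1 Å. At 1.7 Å resolution, that gap comfortably exceeds the coordinate error for well-ordered atoms. Restraints forcing a sodium site into magnesium geometry should leave strain or residual density, contrary to the clean refinement described. A small sodium fraction cannot be excluded, but a dominant one would lengthen the bonds.

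The chemistry supports the assignment. A 27-hour soak at 150 mM magnesium gives ample time and concentration to fill the weaker A site, and there is no strong chelator such as citrate. Acetate binds magnesium too weakly to deplete it. Ammonium would sit much farther from its ligands, while manganese or another transition metal has no stated source and would show excess density when modelled as magnesium.

The remaining question is whether the separation averages over different reaction states. The nonhydrolyzable analogue blocks insertion, and its presence in the soak maintains nucleotide occupancy, so a substrate-product mixture is not a realistic concern. Its bridging nitrogen is simply part of the complex being benchmarked.

Yes, enter the A-to-B separation as a magnesium-magnesium distance for the polymerase lambda complex with gapped DNA and dUMPNPP. The stated geometry and soaking conditions make me highly confident in both assignments, and no further experiment is needed.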